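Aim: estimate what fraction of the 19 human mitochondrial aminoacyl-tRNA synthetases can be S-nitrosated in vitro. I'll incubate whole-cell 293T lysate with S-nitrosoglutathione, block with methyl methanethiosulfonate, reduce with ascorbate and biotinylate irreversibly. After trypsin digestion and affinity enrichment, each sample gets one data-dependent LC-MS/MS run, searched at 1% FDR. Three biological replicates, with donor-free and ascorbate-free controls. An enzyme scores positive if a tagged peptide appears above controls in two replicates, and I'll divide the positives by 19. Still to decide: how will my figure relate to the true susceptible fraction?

My figure will very probably underestimate the true susceptible fraction, perhaps severely, so I should treat it as a lower bound.

Dividing by 19 assumes that I could have seen a modified peptide from every enzyme. Are they abundant enough for that? Mitochondrial synthetases are minor components of whole-cell lysate, roughly a hundred to a thousand times scarcer than the major chaperones, glycolytic enzymes and cytoskeletal proteins. Enrichment removes untagged peptides, but those abundant proteins also get nitrosated and will dominate the eluate. Data-dependent acquisition favours the strongest ions, so a single run will sample weak ones sporadically, and requiring two replicates will discard some real hits. Each enzyme may also depend on just one partly modified cysteine, in a tryptic peptide that may be unsuitable for identification.

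Errors in the other direction are unlikely to compensate. The controls, 1% FDR and replicate rule all limit false positives, but none recovers a missed peptide. With only 19 enzymes, each miss costs about five percentage points.

To improve the estimate, I'll start from isolated mitochondria and use targeted acquisition for the synthetases' cysteine peptides. A fully reduced, unblocked, biotinylated aliquot will show which of those peptides I can detect at all. Enzymes without coverage will be listed as undetermined, or tested as recombinant proteins. From the present design, I can only report that at least n of the 19 are susceptible under these conditions.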